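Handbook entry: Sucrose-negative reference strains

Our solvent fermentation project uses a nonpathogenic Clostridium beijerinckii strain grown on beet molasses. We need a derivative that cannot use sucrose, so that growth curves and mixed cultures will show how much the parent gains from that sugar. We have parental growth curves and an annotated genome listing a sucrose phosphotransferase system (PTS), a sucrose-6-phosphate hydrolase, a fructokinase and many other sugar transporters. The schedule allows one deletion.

1. Delete the hydrolase in frame, after checking the genome for likely substitutes. This choice matters most, because another PTS may replace a deleted transporter and keep the pathway fed. Such bypass is not established for our strain, so test whatever you build.
2. Follow washed mutant and parent cells for 72 hours on sucrose alone and without carbon, because slow use appears late.
3. Divide each strain's growth curve area in broth with sucrose by its area without. Allowing for replicate variation, a mutant value above one suggests residual use, about one suggests a clean block, and below one indicates inhibition, possibly from trapped sugar phosphate.
4. If the mutant is inhibited, seek a sucrose concentration that spares it and still benefits the parent, since inhibition inflates the parent's advantage.
5. Confirm normal glucose growth and complementation to exclude unrelated defects.
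6. Compete the strains on another carbon source with and without sucrose. The final mutant-to-parent ratio divided by the starting ratio should be near one without sucrose. If inhibition persists, attribute the effect jointly to nutrition and sensitivity.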